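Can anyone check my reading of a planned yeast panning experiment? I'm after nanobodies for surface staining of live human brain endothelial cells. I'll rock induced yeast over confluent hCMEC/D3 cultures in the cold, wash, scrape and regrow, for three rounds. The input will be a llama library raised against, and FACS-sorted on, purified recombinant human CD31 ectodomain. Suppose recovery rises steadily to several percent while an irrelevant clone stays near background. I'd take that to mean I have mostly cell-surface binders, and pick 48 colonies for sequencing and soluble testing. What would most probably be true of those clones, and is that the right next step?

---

The first thing I'd weigh is avidity. Each yeast displays tens of thousands of nanobodies, so even a small contact patch can hold a cell down through interactions too weak for soluble staining. That would worry me with a naive library. Yours has been affinity matured in a llama and sorted on CD31, so nanomolar binders should already be common, although panning will do little to rank them.

Could the yeast be sticking to something else? Scraping also collects whatever is attached to matrix or plastic, and the irrelevant clone only excludes general yeast stickiness. But matrix binders and tag binders should have little opportunity here: the former should be rare after sorting on purified ectodomain, and the latter have no tag to find. Genuine CD31 binders start with a large numerical advantage and face a dish covered in cells expressing their target.

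Access is the other question, since CD31 concentrates at junctions and a yeast several microns wide cannot enter an intercellular cleft. However, some CD31 lies on the exposed surface, and multivalent capture needs only a small share of it. Working in the cold also limits internalisation. Recovery of several percent is compatible with a pool of mostly binders, because some yeast fail to display, many never make good contact, and washing removes real binders too.

So I think it likely that most of your 48 will recognise native CD31 on the cell surface, with repeated sequences falling into a modest number of families and a useful fraction staining well as soluble proteins. Picking now is the right step. Sequence them and test representatives of each family on live cells as you planned.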